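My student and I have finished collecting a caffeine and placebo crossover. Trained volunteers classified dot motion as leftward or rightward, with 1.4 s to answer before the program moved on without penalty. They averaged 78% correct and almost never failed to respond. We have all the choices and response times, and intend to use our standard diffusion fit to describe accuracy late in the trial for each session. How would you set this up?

Start from those rare failures to respond. They suggest that volunteers may be relaxing their evidence requirement to finish in time, which can happen without any penalty. I would expect accuracy in both sessions to sink gradually to about chance at 1.4 s. A standard fixed-bound fit could leave it far higher.

Tabulate omissions by person and session. Then fit logit(p) = b0 + b1·min(RT − a, 0) + b2·max(RT − a, 0) to trialwise correctness, with b1 ≥ 0, choosing a by grid search on squared error. Report predicted accuracy at 1.4 s with group confidence intervals.

Next, compare fixed bounds against a shared rising urgency signal with free offset and shape, allowing drift variability in both models. Judge them on omissions and late accuracy as well as BIC, which barely registers the few late trials. Drift variability alone approaches chance only by predicting too many omissions.

Published findings are mixed, so verify your endpoint. Inspect the response time tail for smoothness, and make sure the regression doesn't also reach chance on fixed-bound simulations.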